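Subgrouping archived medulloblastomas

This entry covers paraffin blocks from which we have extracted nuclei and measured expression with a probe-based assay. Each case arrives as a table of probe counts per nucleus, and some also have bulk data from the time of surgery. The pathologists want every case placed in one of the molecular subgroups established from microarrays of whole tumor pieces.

1. Identify neoplastic nuclei by markers and inferred copy number, because blocks also contain normal cells.
2. Sum only their raw counts for the primary profile. Although the arrays measured whole tissue, extraction distorts cell proportions, and normal nuclei can shift a case toward the wrong subgroup.
3. Normalize to the reference and correct platform offsets before classifying, since probes and arrays respond differently.
4. Classify an all-nuclei sum for comparison, favoring the neoplastic call in conflicts.
5. Check both against matched bulk data, because experience with this default varies between laboratories.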